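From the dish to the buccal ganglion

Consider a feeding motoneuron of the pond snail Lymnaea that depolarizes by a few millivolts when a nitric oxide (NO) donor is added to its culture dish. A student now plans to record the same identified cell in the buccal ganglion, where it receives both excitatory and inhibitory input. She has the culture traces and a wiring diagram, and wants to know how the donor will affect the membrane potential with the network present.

The essential step is to test the donor in ganglia whose own NO production has been suppressed, alongside ganglia that still make it. Isolation deprives a neuron of ambient NO as well as synapses. Where that background already saturates the response, an effective dose in culture does almost nothing in tissue. This is called occlusion, and neither culture traces nor wiring diagrams reveal it.

Begin by locating NO-producing cells near the motoneuron. Because NO diffuses, they need no synaptic contact with it. If they are likely to release it continuously, expect a small response.

Use one donor dose throughout, and read the potential between spikes before application and at fixed times afterward, such as 30 seconds and 3 minutes. Extra synaptic events do not in themselves imply a baseline shift.

Incubate one group of ganglia in 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours, adjusting the duration until any recovery reaches a plateau. Hold a second group in vehicle for the same time. These inhibitors block NO synthase, which the donor does not need.

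Apply the donor, subtract the potential before from the potential after, and compare the two groups directly. Occlusion is supported if inhibition moves the response toward its size in culture.

Then check the baseline. Withdrawing a steady depolarizing signal should leave the cell more negative, whether by synthase inhibition or by an NO scavenger. If the donor remains ineffective, consider incomplete inhibition, poor drug access, opposing synapses, and changes caused by culturing.

Cadmium and low-calcium saline are unreliable shortcuts. Besides blocking transmission, they can reduce NO synthesis and silence the calcium-activated potassium channels that NO inhibits.

The evidence for this account is narrow, and saturation was inferred without measuring NO. Run the comparison in each new preparation, since weak, intermittent, or washed-out release makes occlusion less likely.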